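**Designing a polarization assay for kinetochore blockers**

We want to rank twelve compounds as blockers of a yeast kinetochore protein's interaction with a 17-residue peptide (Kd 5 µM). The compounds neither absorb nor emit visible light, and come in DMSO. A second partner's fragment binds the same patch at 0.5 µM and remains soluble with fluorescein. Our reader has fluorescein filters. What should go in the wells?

**Best answer**

Compound fluorescence is the usual fear, but yours are invisible at these wavelengths.

Think instead about which small molecule must carry a sizable reporter, since that can shift its interactions. Dyed peptide building blocks appear to mix differently in fibers when their dyes are exchanged, probably because each is perturbed differently.

Your short peptide might become insoluble with a dye, which its unlabeled behavior can't rule out. Its weak binding would also require extra protein, making all twelve blockers seem less potent.

Put the fluorescein on the tighter fragment, which reports on the same patch. After checking its solubility and Kd with DMSO, use 80 nM with 0.54 µM protein. Keep your peptide unlabeled, and require displacement as you titrate it to 100 µM. Then rank the compounds, confirming by pull-down that they block your peptide too.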